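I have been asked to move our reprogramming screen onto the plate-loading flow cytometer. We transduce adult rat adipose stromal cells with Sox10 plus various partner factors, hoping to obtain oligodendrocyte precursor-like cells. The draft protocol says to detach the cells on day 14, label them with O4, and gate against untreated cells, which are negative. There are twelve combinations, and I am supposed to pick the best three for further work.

My O4 gate would collect the wrong cells. Sox10 alone induces O4 and proliferation in flat, incompletely converted cells, and a cytometer will count them just as a microscope would. Day 14 is also too soon, since the first conversions take three to four weeks.

I need myelin-associated glycoprotein (MAG), which is absent initially and appears unusually early in this conversion. I cannot substitute O1, CNPase, MBP or MOG, because untreated cells already have them.

I will add vector-only and Sox10-only wells, keep the transgenes on, and harvest at four and six weeks. Vector-only cells will set the MAG gate, and I must check that the stain survives detachment.

Suspended cells lose their shape, so I also need sibling plates for whole-well imaging. These will decide the ranking: 100 × MAG-positive cells with small somata and branches / intact nuclei, compared with Sox10 alone. Colony counts will help me recognize selective growth.

The evidence comes from one laboratory and the O4 overcount is unquantified, so I will compare both stains in my controls.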